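A faintly stained plant cell wall seems to say that the sugar you're seeking is scarce. That can be quite wrong. Some antibodies label poorly in the salty buffer that suits others, probably because the salt loosens their binding.

Or take collagen that won't set. You might blame the protein, but if you've mixed in iodixanol to make imaging clearer, that additive is blocking its assembly into fibrils. Both times, something supplied generously as a helper obstructs the work.

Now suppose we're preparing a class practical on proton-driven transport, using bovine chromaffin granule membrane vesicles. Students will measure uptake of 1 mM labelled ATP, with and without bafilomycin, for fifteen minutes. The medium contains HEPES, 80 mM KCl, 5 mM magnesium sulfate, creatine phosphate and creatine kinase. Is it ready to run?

Ask what we've supplied generously and never varied, because sheer numbers magnify small chemical effects. Our counterpart to the staining salt and the iodixanol is chloride, although its mechanism is unknown. At 80 mM, pump-dependent uptake nearly disappears. Both tubes would look alike, and students would decide that the pump is irrelevant. You couldn't even blame the driving force, since most of the membrane potential remains.

So bring chloride down to 5 mM, replacing the rest with gluconate. Switch to magnesium acetate, because sulfate inhibits uptake, as do phosphate and phosphoenolpyruvate. And if you raise ATP, the chloride optimum rises too, so titrate afresh, starting around 10 to 20 mM for 4 to 8 mM ATP.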